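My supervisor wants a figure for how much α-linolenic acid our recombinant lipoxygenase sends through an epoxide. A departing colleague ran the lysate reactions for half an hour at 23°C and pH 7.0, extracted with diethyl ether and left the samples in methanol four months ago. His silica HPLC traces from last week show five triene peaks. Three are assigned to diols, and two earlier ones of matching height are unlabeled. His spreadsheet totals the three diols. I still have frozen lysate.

First I must identify the two unlabeled peaks and, if they are methanol adducts, add them to the hydrolysis diols. The spreadsheet assumes that all the epoxide hydrolyzed in buffer, as leukotriene A4 would. Yet the 15,16-epoxytriene apparently can persist through this incubation and extraction. Simply sitting in methanol then yields two 9-methoxy-16-hydroxy diastereomers in a 1:1 ratio, which a diol total leaves out.

I will collect the reduced methyl esters from silica, running 0.7% isopropanol in hexane (210 nm) followed by 5% (270 nm). Adducts should come after the 13-hydroxide and any epoxy alcohol, but before the 15,16-diol and then the 9,16-diol pair.

UV cannot settle their identity, so I will run GC/MS on the trimethylsilyl ethers, with and without hydrogenation. Silylated methyl esters should weigh 410 for adducts and 468 for diols, corresponding to free acids of 324 and 310. Hydrogenated adducts should give a C9 fragment at m/z 201, against 259 for the 9,16-diols.

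Next I will make a new extract, using as little acid as possible, drying it and evaporating it unheated. One part gets analyzed that day, and another goes into methanol. The rest goes into about 1 mL of dry acetonitrile under argon at −80°C, in an amber vial with a PTFE-lined cap. I will limit methanol exposure while reducing and esterifying, and stay away from acidic aqueous eluents, which may also open the ring.

If the pair builds up only in methanol, I will label it a solvent artifact and calculate epoxide formed as moles of hydrolysis diols plus moles of both adducts. I must note that double dioxygenation could contribute some 9,16-diol.

This reasoning rests on products from a single enzyme system. The half-life and freezer reaction rate are unknown, and only my same-day sample can tell me whether acetonitrile preserves the profile.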